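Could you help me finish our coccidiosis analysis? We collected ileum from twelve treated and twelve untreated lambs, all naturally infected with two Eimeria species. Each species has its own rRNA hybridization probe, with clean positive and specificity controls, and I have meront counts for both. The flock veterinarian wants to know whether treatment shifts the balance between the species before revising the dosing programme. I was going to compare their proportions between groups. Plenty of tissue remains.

Before advising the veterinarian, find out how many meronts your two probes leave unlabelled. Good controls do not guarantee complete detection in co-infected gut, and uneven losses could imitate or conceal a treatment effect.

For all 24 lambs, stain consecutive sections with the first species probe, an Eimeria-wide probe, the second species probe, and haematoxylin and eosin. The genus section matters most, since one lamb's result cannot vouch for another's.

Measure species densities A and B and genus density G in the same stretch of mucosa. Duplicate genus sections will show how closely counts should agree.

Use ordinary proportions where the totals agree, and troubleshoot the staining if A + B clearly exceeds G. For lambs with a deficit, list 1 − (A + B)/G as unassigned and give the first species a range from A/G to 1 − B/G.

Claim a shift only if it holds throughout those ranges, allowing for variation among lambs. This calculation has not been validated, and it fails with unequal genus detection or a third Eimeria species, which lambs often carry, so check for others.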